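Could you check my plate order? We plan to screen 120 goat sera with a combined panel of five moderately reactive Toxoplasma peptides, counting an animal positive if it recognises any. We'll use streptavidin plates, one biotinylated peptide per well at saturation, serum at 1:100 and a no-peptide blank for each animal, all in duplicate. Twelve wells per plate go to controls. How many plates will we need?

The count depends on whether your panel's members have to share anything, since dividing a fixed resource tends to hide the weaker contributors. Peptides coated together typically read below a serum's best peptide alone, even with antigen in excess, probably because fewer antibodies can attach by both arms. Moderate peptides like yours suffer more than strong ones. Labs' results vary, so anyone pooling them should check the pool, with its own cutoff, against separate wells on the same sera.

Your peptides, however, each get a whole well. Only their results are combined, so none can take surface from another, and ordinary arithmetic applies.

Each goat needs twelve wells. The 84 available wells hold seven goats, so order 18 plates, plus your usual spares.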